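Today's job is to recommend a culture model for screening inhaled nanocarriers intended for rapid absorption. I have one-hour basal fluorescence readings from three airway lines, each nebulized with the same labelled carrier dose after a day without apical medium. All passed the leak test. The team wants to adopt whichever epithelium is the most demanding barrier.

These readings arise in two stages, as carriers cross cell-made surface liquid and then the cells. Severalfold deeper liquid means greater dilution and distance, so my toughest barrier might just be the wettest.

Before choosing, I will aspirate unrinsed spares at exposure time and calculate depth (µm) as 10 × volume (µL) / area (cm²), imaging films too thin to pipette and adding the nebulizer's contribution. I will then assay apical washes, cells and basal medium separately at one and 24 hours. Since evidence for this effect is limited, I will also test whether the ranking holds at equal depths.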